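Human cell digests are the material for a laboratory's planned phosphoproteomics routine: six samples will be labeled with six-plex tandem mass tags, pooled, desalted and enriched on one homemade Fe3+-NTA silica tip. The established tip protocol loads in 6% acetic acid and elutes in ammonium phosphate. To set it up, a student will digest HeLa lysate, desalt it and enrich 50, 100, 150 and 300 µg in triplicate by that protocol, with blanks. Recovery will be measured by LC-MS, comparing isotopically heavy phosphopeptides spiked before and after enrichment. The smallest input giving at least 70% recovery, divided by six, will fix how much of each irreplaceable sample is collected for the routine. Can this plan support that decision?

The arithmetic seems reasonable to me, since six samples share one tip and the pooled mass is what counts. Comparing heavy standards spiked before and after enrichment isolates recovery at the tip, triplicates show tip variability, and blanks cover background. HeLa is a fair stand-in for human cell digests.

But is the student loading the same kind of molecule that the routine will load? The trial uses unlabeled peptides, whereas the routine enriches after tagging. Desalting should remove free reagent, quencher and buffer, so those worry me little. It cannot remove the tags, which add a bulky group of about 229 Da to every N-terminus and lysine.

Could that matter when binding is through phosphate? The phosphate is unchanged, and each tag carries a basic nitrogen, so charge in acid is roughly preserved. However, tagged peptides are more hydrophobic, and both the acetic acid load and the phosphate eluent, as described, are aqueous. I could see more adsorption to silica and plastic, poorer elution, or altered competition from unphosphorylated peptides. Adsorptive losses would weigh most at low input, exactly where the threshold is being sought. I can't predict the size of the shift, and unlabeled standards in unlabeled digest cannot reveal it. If 50 µg passed, the laboratory would collect about 8 µg per sample, with no way back if tagged material needed 150 µg.

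So I would not fix collection amounts from the plan as written. I would run the same series on HeLa digest that has been tagged, pooled and desalted as in the routine, with both the before and after heavy standards tagged too. I would measure the amounts before labeling, so that upstream peptide losses are built into the input figure, and then divide the smallest input that reliably reaches 70% by six.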